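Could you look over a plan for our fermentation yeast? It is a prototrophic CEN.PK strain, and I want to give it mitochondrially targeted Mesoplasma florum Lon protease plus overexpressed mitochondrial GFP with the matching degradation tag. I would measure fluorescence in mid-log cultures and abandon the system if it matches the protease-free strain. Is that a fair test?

That single harvest could make you discard good constructs. In W303 ade2-1, which needs supplied adenine, this reporter stays bright during exponential growth and is visibly depleted only when adenine runs short. Your strain makes its own, so withdrawal will not starve it, and the W303 result cannot tell you how much depletion to expect.

Run a pilot with a reference:

1. Put the same constructs into W303 ade2-1, with protease-free partners for both backgrounds.
2. Grow everything with 50 mg/L adenine, wash, and divide between minimal media containing 50 and 2 mg/L adenine at equal glucose.
3. After about four hours, compare each culture's mitochondrial fluorescence with that of its protease-free partner in the same medium.

If even low-adenine W303 stays bright, verify genotype, protease expression and tag. If W303 dims but CEN.PK does not, the constructs work, so verify expression and tag in CEN.PK before trying longer incubation or more protease. If CEN.PK dims in both media, adopt the system as a continuous knockdown, with protease-free and protease-only controls.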